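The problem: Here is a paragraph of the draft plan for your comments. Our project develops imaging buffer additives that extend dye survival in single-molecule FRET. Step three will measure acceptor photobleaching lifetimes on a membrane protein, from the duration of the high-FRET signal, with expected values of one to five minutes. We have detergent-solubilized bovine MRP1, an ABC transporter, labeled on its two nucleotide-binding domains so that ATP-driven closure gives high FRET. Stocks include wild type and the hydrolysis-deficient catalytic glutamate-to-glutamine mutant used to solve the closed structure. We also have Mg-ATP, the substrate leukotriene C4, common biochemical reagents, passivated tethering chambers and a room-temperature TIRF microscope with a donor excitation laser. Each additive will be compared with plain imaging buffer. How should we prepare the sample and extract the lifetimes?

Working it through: High FRET can end because the acceptor bleaches, the donor bleaches or the domains separate. Its duration measures acceptor survival only if the other exits are rare or recognizable.

Wild type with Mg-ATP cycles, which makes the glutamate mutant the obvious choice. However, that substitution generally slows hydrolysis without making closure permanent. A closed structure shows that the state is well populated, not that one molecule stays there for five minutes. Reopening on a similar or shorter timescale is a serious risk, and would cap the apparent lifetime, making good additives look ineffective. An additive that stabilized closure could also pass as a protectant.

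Could chemistry lock the protein shut? Removing magnesium suppresses hydrolysis but may weaken closure, while vanadate trapping is reversible and adds a redox-active species to a photochemical comparison. Neither guarantees a solution. ATP depletion can be dropped as a concern, because sparse tethered molecules will barely touch a millimolar supply.

The traces offer a better route. Opening should leave reduced acceptor emission, followed by reclosure in saturating ATP. Acceptor bleaching should leave a permanently donor-only signal, while donor bleaching extinguishes both channels. With no direct acceptor excitation, this distinction needs checking in a nucleotide-free sample to establish that open-state FRET exceeds donor leakage. If it does not, only prolonged failure to return to high FRET identifies bleaching, and the estimates become less certain.

The recommended sample is therefore the tethered mutant in detergent, with saturating Mg-ATP and leukotriene C4 present throughout, recorded at fixed illumination well beyond the first FRET drop. For each buffer, sum all time spent at high FRET and divide by the number of irreversible acceptor losses from that state. Intervals ending in opening, blinking, donor bleaching or the end of the movie contribute time but no bleaching event. This also avoids crediting an additive for time spent open, when the acceptor receives less excitation. Provided the open state is distinguishable, these lifetimes should give a dependable comparison with plain buffer.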